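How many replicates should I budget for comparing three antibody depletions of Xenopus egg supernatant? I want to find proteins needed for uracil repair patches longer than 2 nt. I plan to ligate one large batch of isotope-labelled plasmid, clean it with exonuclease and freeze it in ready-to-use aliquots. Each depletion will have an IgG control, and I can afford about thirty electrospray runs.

Best answer: Before counting runs, notice that all your samples inherit one substrate form from one preparation. If that form discourages the process you want to disrupt, the control already sits at the floor. Repetition then improves precision without giving you any decrease to detect.

Your aliquots will contain relaxed circles, on which this extract makes essentially no patches over 2 nt if the downstream sequence is GC-rich. IgG controls and depletions could look alike, and you might dismiss a protein that really is required. The reason is unsettled, but topology probably affects how repair proteins assemble ahead of incision.

Ligation alone hides the products you want to count, whereas on negatively supercoiled plasmid they make up about two-thirds of the total. So divide the batch before freezing. Incubate one part with gyrase and ATP at 37°C for about three hours and the other without enzyme, then phenol-extract and precipitate both. Confirm the difference on a chloroquine gel. Spend six runs on triplicates of the two forms in IgG-treated extract, which should show whether long patches survive your handling and how much they vary. If they are plentiful and consistent, use the remaining 24 on supercoiled plasmid, with four replicates of each depletion and its control.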